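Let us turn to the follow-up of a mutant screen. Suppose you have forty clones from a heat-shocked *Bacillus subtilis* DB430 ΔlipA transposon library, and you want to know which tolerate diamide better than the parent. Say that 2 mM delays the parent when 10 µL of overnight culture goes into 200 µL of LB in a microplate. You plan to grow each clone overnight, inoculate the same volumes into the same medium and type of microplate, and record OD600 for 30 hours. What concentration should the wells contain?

They should contain 2 mM. You may remember that this dose fails when it is carried over to selection plates. The heat-shocked library forms no colonies within 40 hours on LB-kanamycin agar at even a fifth of it, so a plate screen needs its own titration. But look at where your clones are going. They will be ordinary overnight cultures in the very medium, vessel and inoculum for which the dose was set, so the calibration applies. Add 2 mM diamide, include three parental wells, and start the reader.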